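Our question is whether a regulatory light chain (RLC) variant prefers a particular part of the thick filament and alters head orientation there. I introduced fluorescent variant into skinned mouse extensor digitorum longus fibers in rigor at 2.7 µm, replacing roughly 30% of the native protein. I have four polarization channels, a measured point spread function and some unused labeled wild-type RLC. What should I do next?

Exchange the wild-type protein at the same sarcomere length and to the same extent before interpreting any bright zone. Rigor exchange tends to deposit RLC outside overlap, apparently because access outweighs loosening by cross-bridge strain. Ordinary incorporation could therefore look like targeting by your variant. Results differ between laboratories, and this control checks the bias in your mouse fibers.

Overlap begins at 1.35 µm minus your thin-filament length from the M-line, so expect both proteins to favor the P-zone. Fit each intensity profile with zonal densities, ρ, convolved with the point spread function (PSF), initially allowing 10% nonspecific binding. Compare against uniform labeling, since blur also dims the tips. Only enrichment beyond wild type suggests a preference.

For orientation, obtain P2 = (3⟨cos²θ⟩ − 1)/2 from the four channels, where θ is the probe's angle to the filament. Fit observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ], where ⊗ indicates convolution, and compare the proteins zone by zone using both uniform and fitted densities.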